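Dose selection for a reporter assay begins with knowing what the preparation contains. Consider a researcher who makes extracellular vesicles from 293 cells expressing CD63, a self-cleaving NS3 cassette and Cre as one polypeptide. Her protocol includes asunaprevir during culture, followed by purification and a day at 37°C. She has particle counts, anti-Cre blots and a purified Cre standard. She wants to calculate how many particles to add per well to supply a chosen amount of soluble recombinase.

A dose calculated from total Cre would greatly overstate the soluble enzyme supplied. Cargo packaged under asunaprevir stays almost wholly attached to CD63, and warming isolated vesicles for as long as 72 hours brings no appreciable release.

The researcher should make a new batch without the inhibitor. Unchecked cleavage appears slow enough for some fusion to be sorted before it is cut. She should harvest at 48 hours, isolate at 4°C and omit the warm incubation, keeping the old material as a marker for the fusion band.

Next, she should quantify only the free band against her standard, within the linear range, and confirm that proteinase K digests it only when detergent is present. Two divisions give the dose:

Free Cre per particle = free Cre in the lane / particles loaded.

Particles per well = desired free Cre / free Cre per particle.

The loading evidence is limited to representative blots, so every batch needs measuring. Delivery requires a separate test and may need an endosomal escape enhancer, such as about 50 µM chloroquine, whose toxicity must be titrated.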